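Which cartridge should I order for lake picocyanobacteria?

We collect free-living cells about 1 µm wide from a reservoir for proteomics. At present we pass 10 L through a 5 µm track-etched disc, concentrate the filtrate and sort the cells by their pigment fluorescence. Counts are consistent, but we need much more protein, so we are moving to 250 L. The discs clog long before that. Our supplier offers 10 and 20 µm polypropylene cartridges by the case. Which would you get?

Best answer: I would hold off on both and order a few 35 µm pleated polypropylene cartridges to test. Even a 20 µm cartridge can leave you a third to nearly half short of the cells you started with.

Your disc is a thin film with separate holes, which small cells slip straight through. A cartridge is usually a mat of fibres, and cells far below its rating can be caught inside that mat. The number on the box tells you which large particles it stops, with no guarantee about what gets through. Pleating the mat does little to change this. Going coarser is what helps, and at 35 µm recovery can be about as good as with your disc.

That figure has little evidence behind it and may not hold for your brand or for freshwater cells, so let a measurement decide.

1. Dilute a culture of similar picocyanobacteria in freshwater medium.
2. Pump it through the entire system, concentrator included, at your field flow rate. Do replicate runs for each cartridge and for the 5 µm disc.
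3. Record the starting and final volumes, and count both suspensions by flow cytometry.
4. Work out recovery as (final concentration × final volume) / (starting concentration × starting volume).
5. Divide the cartridge's recovery by the disc's, which allows for cells lost in the concentrator. Keep the cartridge if the answer is close to one. If it is clearly lower, test a coarser grade.
6. Check again with a full 250 L of reservoir water, because a filter loaded with debris may behave differently from a clean one.

Buy the case only after that. More large plankton will reach your concentrate, so you will be relying on the sorter for purity. If you later want colonies or cells attached to particles, they will need their own check.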